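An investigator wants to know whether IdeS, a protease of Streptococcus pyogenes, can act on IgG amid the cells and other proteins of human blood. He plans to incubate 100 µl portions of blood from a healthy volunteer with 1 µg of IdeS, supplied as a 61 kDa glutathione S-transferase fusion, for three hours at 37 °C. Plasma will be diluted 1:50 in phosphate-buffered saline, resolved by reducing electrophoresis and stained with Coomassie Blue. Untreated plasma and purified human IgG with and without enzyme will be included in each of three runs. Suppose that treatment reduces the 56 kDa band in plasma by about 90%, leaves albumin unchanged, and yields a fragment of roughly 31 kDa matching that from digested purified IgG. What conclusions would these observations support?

Reading cleavage from a Coomassie gel is simplest with purified IgG, where the heavy chain is abundant and has its region of the gel to itself. Your plasma largely meets the first condition: at roughly 10 mg/ml IgG, a 1:50 dilution still supplies about a microgram of heavy chain per 10 µl. It meets the second less perfectly, since fibrinogen chains and other proteins run nearby. However, uncleaved neighbours would make the loss look smaller, and digestion of those proteins would not readily explain both a 90% reduction and a fragment matching that from purified IgG. Unchanged albumin argues against unequal loading or general proteolysis, and the added fusion protein is too dilute to contribute a visible band.

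The purified assay also relies on the absence of inhibitors, whereas blood contains protease inhibitors and often antibodies to IdeS. These could have hidden activity, but the extensive cleavage shows that they did not prevent it here. Nor is digestion during sample preparation a persuasive alternative, since a brief handling period is minor beside three hours at 37 °C, and heating in SDS stops the enzyme.

You can conclude that the IdeS fusion, at about 10 µg/ml, cleaves most of the IgG in this donor's whole blood within three hours, despite the cells and other proteins. The 31 kDa product fits the Fc portion of the heavy chain released by hinge cleavage. Sparing of albumin supports selectivity, although it does not exclude cleavage of minor proteins, and efficiency may differ between donors.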